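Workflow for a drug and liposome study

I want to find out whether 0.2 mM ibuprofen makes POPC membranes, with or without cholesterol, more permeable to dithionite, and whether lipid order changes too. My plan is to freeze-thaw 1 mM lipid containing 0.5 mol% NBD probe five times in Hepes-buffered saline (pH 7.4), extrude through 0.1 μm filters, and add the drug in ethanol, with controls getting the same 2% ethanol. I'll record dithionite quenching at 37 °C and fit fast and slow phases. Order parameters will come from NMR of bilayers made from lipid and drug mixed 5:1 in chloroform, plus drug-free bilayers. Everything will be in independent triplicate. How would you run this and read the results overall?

Adding ibuprofen to finished vesicles could matter if it stayed in the outer leaflet or equilibrated slowly. However, it is a small amphiphile that partitions rapidly and crosses bilayers in its neutral form, so a short preincubation should give the same distribution as premixing under those conditions. Your ethanol controls cover the solvent. Partitioning does mean that much of the drug stays in water at 1 mM lipid, so the concentrated NMR samples will probably carry more drug per lipid despite the same nominal ratio.

Preincubate for about ten minutes at 37 °C, record a baseline, and add equal amounts of fresh, buffered dithionite. Finish each trace with detergent to establish complete reduction. The fast phase, roughly half the signal, represents outer-leaflet probe. The slow phase reflects dithionite reaching the inner leaflet, provided probe flip-flop is slow. Run the NMR on buffer-hydrated samples at the same temperature and cholesterol content.

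Go ahead with the planned addition method, and compare each membrane with its own control across the three preparations. A larger slow-phase rate constant indicates increased dithionite permeability, and the drug-to-control ratios show whether cholesterol dampens the effect. Lower NMR order parameters indicate chain disordering at that loading. Finding both would support ibuprofen loosening lipid packing and making the membrane leakier.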